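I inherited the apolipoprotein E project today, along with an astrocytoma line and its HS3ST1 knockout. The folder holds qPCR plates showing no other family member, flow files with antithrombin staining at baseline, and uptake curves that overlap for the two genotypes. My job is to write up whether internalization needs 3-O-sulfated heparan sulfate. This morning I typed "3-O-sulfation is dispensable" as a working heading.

I was wrong to rule it out. I counted two reassuring controls, but they can share a gap: a transcript below detection may still have products, and antithrombin ignores many 3-O-sulfated motifs. Well over half of the modification might remain. That possibility rests on sparse evidence, with the source unknown, so I need our own numbers.

I'll protease-digest about four million cells of each line, add a carbon-13 recovery standard, and follow with anion exchange and desalting. Next come carbon-13 standards for several 3-O-sulfated motifs, heparin lyases I and II, labeled disaccharide standards, and 2-aminoacridone, in that order. The LC-MS/MS must cover tetrasaccharides as well as disaccharides, or I'll miss many of the sites again. Each amount equals native area divided by standard area, times standard added. I'll compare every species and the total, and check recovery and shifts in N-, 2-O- and 6-O-sulfation.

Meanwhile, my heading becomes "Uptake does not require HS3ST1-dependent, antithrombin-binding sites." I'll state underneath that other 3-O-sulfated structures remain untested.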